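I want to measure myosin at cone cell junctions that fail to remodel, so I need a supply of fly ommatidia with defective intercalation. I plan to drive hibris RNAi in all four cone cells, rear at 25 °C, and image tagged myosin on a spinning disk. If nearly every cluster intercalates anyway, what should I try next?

Look at where you are knocking down before you increase the dose. You are treating the cells that part and the cells that meet alike. When an outcome hangs on which contact holds better, lowering adhesion on both sides may change little. Hibris probably works this way, so a poor yield could lead you to abandon a perfectly useful target.

Depleting Hibris from the whole quartet has little effect, whereas depleting it from the anterior and posterior cone cells does disrupt intercalation. Switch to small RNAi clones, marked in a color distinct from your myosin. For each cluster, note which cone cells and which surrounding primary pigment cells carry the marker, and keep those classes apart. Search first among clusters with anterior and posterior knockdown, and dissect generously, since at best roughly a third will fail. Use unmarked clusters in the same retina as your myosin reference.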